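PCR on grafted citrus stems is meant to identify varieties susceptible to greening disease. On infected rootstocks, however, stems can test positive yet transmit nothing, probably because bacteria are continually imported and dead ones still register.

Counting hair bundles is meant to measure sensory cell survival in cultured inner ears, but after cisplatin a bundle can remain without its cell body. Both counts run high because the sign can exist apart from the thing it stands for.

Such errors can carry through into a schedule.

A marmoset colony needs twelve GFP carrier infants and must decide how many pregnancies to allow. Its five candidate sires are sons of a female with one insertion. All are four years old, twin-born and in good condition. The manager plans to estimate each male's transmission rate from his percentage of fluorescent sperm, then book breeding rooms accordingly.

Fluorescence, like the stem signal or the bundle, needs its source confirmed. A non-carrier with a transgenic twin can have about a third of his sperm score positive, perhaps through protein from immune cells acquired before birth. How often this happens is unknown, but every pregnancy allotted to him would be expected to yield no carriers.

Schedule genotyping first. Allow time to culture skin fibroblasts, freeze and thaw them, and reculture for at least five days to deplete blood cells. Test these and sperm DNA by PCR, retaining males positive in both. Then use 50% transmission for each, regardless of brightness. Twelve carriers will require about twenty-four infants on average, or twelve twin pregnancies before allowing for losses.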